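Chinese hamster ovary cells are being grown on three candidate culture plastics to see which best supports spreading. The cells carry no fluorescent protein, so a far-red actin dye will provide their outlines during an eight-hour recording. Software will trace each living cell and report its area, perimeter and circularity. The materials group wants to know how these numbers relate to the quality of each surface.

Stain with 0.5–1 µM SiR-XActin for two hours, omit verapamil and image unwashed. The reason follows from how outlines form. Actin shapes the edge, and a tight binder such as SiR-actin stabilises that actin. In HeLa cells, 100 nM can cause aggregates and blebs in six hours, and added verapamil can cause blebs within one. Blebs add perimeter, so circularity, 4π × area / perimeter², should fall regardless of the plastic. SiR-XActin binds roughly a hundredfold more weakly and interferes less. Hamster cells may respond differently, so check against solvent-only wells in transmitted light.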